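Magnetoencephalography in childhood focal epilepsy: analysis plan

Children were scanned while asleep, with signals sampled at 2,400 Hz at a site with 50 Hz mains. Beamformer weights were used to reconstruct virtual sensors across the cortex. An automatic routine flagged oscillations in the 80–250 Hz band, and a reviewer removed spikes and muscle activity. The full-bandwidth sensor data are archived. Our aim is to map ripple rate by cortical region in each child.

Flagged events will be classified by their wideband spectra before mapping. A burst lasting a few cycles occupies a wide frequency range, whether it is sensed magnetically or electrically. One centered near 70 Hz can thus trip the detector and look convincing to a reviewer viewing filtered traces.

We will rebuild each virtual sensor without the detection filter and cut out one second per event. The band-passed envelope will serve only to identify the moment of greatest amplitude. At that moment, we will examine Stockwell power from 60 to 500 Hz, reaching past both detection edges, and accept a peak only if a dip separates it from lower-frequency activity.

The ripple map will include peaks from 80 to under 250 Hz. Slower and faster events will receive their own gamma and fast ripple maps.

In intracranial work, something like a fifth of detections can fall below the band, but that may not carry over to this instrument. We will calculate each child's fraction and inspect frequency histograms for truncation at the search floor.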